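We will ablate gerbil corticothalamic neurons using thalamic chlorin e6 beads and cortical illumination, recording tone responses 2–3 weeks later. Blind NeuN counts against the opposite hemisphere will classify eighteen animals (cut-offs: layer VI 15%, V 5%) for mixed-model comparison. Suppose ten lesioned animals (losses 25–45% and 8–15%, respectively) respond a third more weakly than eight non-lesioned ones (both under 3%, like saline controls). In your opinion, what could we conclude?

Your cut-offs would matter if animals sat near them, but none do. Any layer VI threshold between 3% and 25%, or layer V threshold between 3% and 8%, gives identical groups.

The opposite hemisphere should also be a fair reference. Corticothalamic projections are overwhelmingly ipsilateral, and killing requires both beads and light, so little loss is expected there. Differences under 3% in saline controls show that natural asymmetry and counting errors largely cancel.

The groups could also differ in whatever made ablation fail. Both received beads, surgery and illumination, but injection damage would not cancel if all the failures missed the auditory thalamus. A small deposit is unlikely to cost a third of the response without visible thalamic injury, and you can check placement and damage in the same brains.

I would conclude that ablating corticothalamic neurons weakens tone responses by about a third at 2–3 weeks, supporting a role in maintaining auditory responsiveness. Describe the lesion as predominantly layer VI with a smaller layer V component, since both project to the thalamus and were lost together. The result does not separate their contributions, or distinguish lost thalamic feedback from lost local connections and subsequent adaptation.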